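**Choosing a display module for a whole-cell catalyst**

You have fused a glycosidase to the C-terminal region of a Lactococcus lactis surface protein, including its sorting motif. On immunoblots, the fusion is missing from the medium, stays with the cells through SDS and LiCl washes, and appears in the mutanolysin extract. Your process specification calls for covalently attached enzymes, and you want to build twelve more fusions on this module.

Verify the attachment before cloning. Your blots establish only tight wall association. The same pattern can occur without any sortase, because washes miss some non-covalent interactions and mutanolysin also frees bound or trapped proteins.

Repeat the fractionation beside a sorting-motif mutant or a host lacking every sortase, loading equal cell equivalents. If the mutation shifts signal into the medium or washes, anchoring is motif- or sortase-dependent, which supports using the module. If nothing shifts, test retention on purified walls after boiling in SDS, or demonstrate the bond directly by identifying the peptidoglycan-linked peptide by mass spectrometry.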